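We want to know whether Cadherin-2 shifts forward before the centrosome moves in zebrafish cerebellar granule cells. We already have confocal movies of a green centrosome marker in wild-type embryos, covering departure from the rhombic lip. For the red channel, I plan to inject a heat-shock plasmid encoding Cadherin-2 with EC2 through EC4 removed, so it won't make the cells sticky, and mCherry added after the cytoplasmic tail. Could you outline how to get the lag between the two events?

A lag measured with that plasmid could describe cells whose migration the reporter has impaired. A cadherin that cannot adhere but retains its tail is built like a dominant negative, which probably competes with the native protein for catenins. Such cells can look healthy and polarized yet never leave the rhombic lip. Overexpressed full-length Cadherin-2 can also arrest them, so start by rebuilding.

1. Keep the signal peptide, prodomain and EC1, along with your EC2–EC4 deletion.
2. Keep EC5, the transmembrane segment and the few charged residues just after it. **Replace the rest of the tail with mCherry.** This protein still associates sideways with full-length cadherin, and granule cells can express it brightly and keep moving.
3. Heat-shock around migration onset. Compare the brightest cells with unlabeled neighbors for departure, chain formation, speed and direction. Use an ectodomain-deleted, tail-bearing cadherin as the positive control for disruption.
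4. Confirm colocalization and co-immunoprecipitation with differently tagged full-length Cadherin-2. Use a membrane counterstain to separate surface clusters from vesicles and Golgi. The Golgi sits near the centrosome, so its signal could create a false correlation.
5. Film whole migratory steps, allowing roughly 45–60 minutes for each. In every frame, split the cell into front, middle and rear thirds and divide each third's fluorescence by the cell total. Summarize resting and elongating phases separately, since pooling blurs the shift.
6. Set onset criteria in advance. For each step, calculate lag = time the centrosome starts advancing − time the front share starts rising. A positive value means the reporter shifts first.

The risk from your present construct is inferred from the dominant negative, without a direct comparison of this deletion with and without its tail. Including it in step 3 would test that. The reporter may also differ from native Cadherin-2 in distribution, so confirm quantitative claims with an endogenous tag.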